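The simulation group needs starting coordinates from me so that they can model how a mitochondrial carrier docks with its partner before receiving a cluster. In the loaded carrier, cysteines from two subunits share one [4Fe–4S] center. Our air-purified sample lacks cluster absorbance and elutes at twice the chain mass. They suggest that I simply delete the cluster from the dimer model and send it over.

That assumes our sample's site is empty, yet an invisible stray metal could be linking those cysteines. They might simulate two chains where one belongs. Before choosing, I need to compare sizes with and without overnight, room-temperature stripping in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, verifying removal by elemental analysis. I also need a folded alanine mutant of the ligands and anaerobic cluster add-back. If stripping and mutation each give monomer, and cluster rejoins only wild type, I will send one chain, provisionally for cells. A dimer surviving both justifies two.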